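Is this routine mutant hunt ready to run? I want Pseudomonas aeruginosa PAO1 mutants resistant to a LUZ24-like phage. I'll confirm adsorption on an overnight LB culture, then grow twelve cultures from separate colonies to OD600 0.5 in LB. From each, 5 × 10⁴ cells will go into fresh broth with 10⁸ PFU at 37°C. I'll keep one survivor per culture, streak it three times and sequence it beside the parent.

Best answer: The usual objection is that you'll sequence siblings, but taking one survivor from each separately founded culture deals with that. I'd still wait, because your preliminary test uses cells in a different state from those you will select. Receptor display can shift with both food and growth phase. A test can therefore look excellent while the cells in the real experiment are barely vulnerable.

Here the receptor is the polysaccharide Psl. Overnight LB cells have plenty, whereas exponential LB cells can carry around a tenth of the amount found in minimal medium. Your adsorption check could pass, and sensitive cells could still overrun the selection, probably because of that shortage. You would then be purifying twelve isolates that may tell you nothing about the receptor.

Whether you recover receptor mutants can depend on the medium, with acetate minimal medium succeeding where LB fails. Other groups' results are mixed, so replace your overnight test with a clearing test on exponential cells. Start at 10⁵ CFU/mL in LB and in MOPS with 20 mM acetate, calcium and iron, with and without phage at an MOI of 1. After 24 hours, choose the medium with visible clearing and a low ratio of infected to uninfected curve area. Use it for all twelve precultures, the selection, the streaks and the resistance tests, allowing 36–48 hours for survivors if it is the minimal one.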